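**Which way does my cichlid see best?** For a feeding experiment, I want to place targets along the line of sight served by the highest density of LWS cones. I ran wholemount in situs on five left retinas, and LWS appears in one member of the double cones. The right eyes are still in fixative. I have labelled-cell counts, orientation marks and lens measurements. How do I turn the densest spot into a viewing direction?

Locate that spot in the right eyes first, without hybridizing them. Your direction depends on the peak's position, and hybridization can displace it, apparently through patchy photoreceptor loss. You could end up aiming targets at the field of view of the best-preserved patch. Denser sampling and shrinkage correction will not repair this.

Start by using the left retinas for identity. Compare brightfield and fluorescence in all regions, scoring the cone type and positive fraction in intact areas. Check that virtually every pair has one LWS member under your rearing light.

Next, flatten the right retinas with photoreceptors upward, preserving orientation. Run an optical fractionator over roughly 200 systematic random sites, recording single cones and double-cone pairs separately. Seek a coefficient of error under 0.1 and tighten the grid around peaks.

With one positive member per pair, LWS density is the pair count divided by frame area in mm². If expression is partial, multiplying by the mean positive members per intact pair in the corresponding left-eye region is reasonable but untested. It assumes that the eyes mirror each other and dark cells are really negative. If LWS occupies only a localized subset of lookalike cones, you must map the label, confirm it across fish, and accept that densities are probably low.

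Smooth using a Gaussian kernel matched to your grid spacing and find the maximum. A square mosaic should yield about two pairs per single cone. How much hybridization costs in your species is uncertain, so calculate labelled over morphological density for each region. Given full expression, values under one point to loss or failed labelling, which shrinkage may mask. Look at troughs in brightfield.

Finally, transfer the peak back onto the eyecup and project a line from it through the lens centre, allowing for eye position. A temporal peak looks forward, and a ventral one looks upward.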